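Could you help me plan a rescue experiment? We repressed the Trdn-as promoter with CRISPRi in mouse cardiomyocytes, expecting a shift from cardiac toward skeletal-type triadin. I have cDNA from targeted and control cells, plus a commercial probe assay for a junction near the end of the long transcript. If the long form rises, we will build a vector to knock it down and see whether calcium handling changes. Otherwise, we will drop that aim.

That assay could show a fall while long triadin actually rises, making you abandon a sound aim. In mouse heart, the promoter you repressed also makes a sense RNA whose unannotated first exon joins Trdn's 3′ exons. Your probe counts it, and CRISPRi probably lowers it.

Base the decision on a forward primer upstream of that promoter. Amplify the spliced product from shared sequence around exon 8 into skeletal-specific exons 9–10, excluding the cardiac-specific end. If it rises, distinguish TRISK95 from TRISK51 by western blot before building the vector.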